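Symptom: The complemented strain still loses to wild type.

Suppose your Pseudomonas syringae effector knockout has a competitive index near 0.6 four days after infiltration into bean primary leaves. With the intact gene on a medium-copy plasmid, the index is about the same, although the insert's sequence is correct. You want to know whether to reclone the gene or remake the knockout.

Likely problem: The harvest is too early. In bean leaves, plasmid rescue of mild effector mutants emerges after the defect does. In the phaseolicola mutants for which this is established, a working construct shows nothing at day 4, partial rescue at best at day 7, and much or all of the deficit recovered by day 14. Allow for the same lag with your gene.

Action: Make sure that the insert uses its native promoter and ribosome-binding site. Avoid strong overexpression plasmids, which depress even wild-type growth in leaves. Mix the complemented strain and an empty-vector knockout separately 1:1 with wild type, plate the inocula, and infiltrate enough plants for three replicates on days 4, 7 and 14. At each harvest, divide the recovered mutant-to-wild-type ratio by the inoculum ratio.

Interpretation: Compare the two strains on the same day, because a knockout's index can drift up to 1 unaided. Keep both the plasmid and the knockout for now, run the two-week course twice, and score rescue if the complemented strain's day 14 index is significantly above the control's.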